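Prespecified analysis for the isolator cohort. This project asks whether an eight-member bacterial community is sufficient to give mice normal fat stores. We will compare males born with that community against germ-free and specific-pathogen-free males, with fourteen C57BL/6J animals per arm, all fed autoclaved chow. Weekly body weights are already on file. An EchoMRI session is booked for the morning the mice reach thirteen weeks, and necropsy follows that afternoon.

Fat depots will be dissected and weighed blind, and their masses will serve as the primary endpoint. Where they disagree with scanned fat, our conclusion will follow the depots.

The reason is that full caecal mass should differ about sixfold across the arms, reaching around 3 g in germ-free animals whose entire fat store is only 2–4 g. The scanner apparently mistakes a changeable amount of that material for fat. A lean germ-free arm could thus look normal, masking any restoration by the community.

Work will proceed in this order:

1. Anatomical limits for the interscapular brown, inguinal white and visceral white depots will be written down in advance.
2. The morning scan will supply live lean mass, on which the caecum has a modest and fairly uniform effect.
3. At the first necropsy station, a technician will record body mass, remove the caecum and weigh it full, since its size would disclose the arm.
4. At a screened second station, another technician will receive numbered carcasses and weigh the three depots.
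5. Each depot will be analysed in grams, then adjusted with depot mass = intercept + arm effect + slope × lean mass. If lean mass is unavailable, body mass minus full caecal mass will replace it throughout. Whole body mass will not be used, being about 10% caecum in germ-free mice.
6. Scanned fat will be graphed against total depot mass for each arm. An upward shift or greater spread among germ-free mice will be taken to suggest caecal interference.

We exclude several shortcuts. Neither recalibration nor caecum-corrected body weight removes the misassigned signal, and no constant factor suits every mouse. Scanning caecum-free carcasses can artificially increase fat values in conventionally colonised animals.

Our report will describe depot mass as an index that omits some body fat. It will also note that the artefact's size is only roughly known and has not been verified by chemical carcass analysis. Should dissection data be lost, we will make no claim of equivalent fat mass from the scans.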